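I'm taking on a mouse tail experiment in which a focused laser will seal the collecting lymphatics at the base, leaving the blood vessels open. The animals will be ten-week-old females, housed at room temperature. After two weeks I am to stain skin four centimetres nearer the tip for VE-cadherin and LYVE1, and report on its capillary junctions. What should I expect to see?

The obvious objection is stray laser damage, but four centimetres puts my sample far outside the focus.

Distance doesn't disconnect it, though. The place I'll examine sends its fluid through the place I'll block, and a vessel deprived of its outflow may remodel without ever being touched. Tail lymph runs towards the base, so these capillaries depend on the sealed collectors. If I expect pristine buttons, I may dismiss real changes as bad dissection, or adopt them as my idea of normal.

What I know comes from young mouse ears, where genetically damaging the collectors is sufficient to disorganize buttons in spared capillaries two weeks on. That probably reflects impaired drainage. An adult tail with a laser lesion may respond differently, especially if lymph finds a bypass, so irregular buttons are a suspicion to test.

I'll include sham-treated littermates and sample them at the same distance along the tail. Their blind-ended capillaries will define normal button length, spacing and orientation, which I'll compare per mouse. In separate animals from each group, I'll inject tracer near the tip, early and at two weeks, to learn whether drainage really fails and stays impaired.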